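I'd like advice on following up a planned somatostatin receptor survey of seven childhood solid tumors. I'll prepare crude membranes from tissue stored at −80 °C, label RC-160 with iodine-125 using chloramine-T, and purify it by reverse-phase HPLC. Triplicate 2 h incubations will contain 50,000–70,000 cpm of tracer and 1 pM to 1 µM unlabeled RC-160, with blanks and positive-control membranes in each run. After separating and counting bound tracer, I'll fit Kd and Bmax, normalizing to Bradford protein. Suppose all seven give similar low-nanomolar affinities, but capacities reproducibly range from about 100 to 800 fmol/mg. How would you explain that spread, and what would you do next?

Because RC-160 is both tracer and competitor, the assay counts any saturable RC-160 site, so it is reasonable to ask whether other peptide-binding sites contribute. To explain an eightfold spread, they would have to supply hundreds of fmol/mg while binding with the same low-nanomolar affinity as somatostatin receptors. General membrane adsorption is essentially nonsaturable over this range and falls into the nonspecific baseline. RC-160 does interact with neurokinin-1 receptors, but much more weakly, so a subnanomolar tracer would barely occupy them. Similar low-nanomolar affinities in all seven tumors fit its usual targets, chiefly somatostatin receptor subtypes 2 and 5, and make off-target binding an unlikely explanation.

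I would read the spread as a real difference in receptor abundance per milligram of membrane protein. Tumor type and differentiation can change the number of receptors per cell, and specimens also differ in their proportion of receptor-bearing cells relative to stroma. Both change Bmax while leaving Kd alone.

Next, I would relate Bmax to diagnosis, differentiation and viable tumor fraction in adjacent sections, treating correlations among seven cases as exploratory. Subtype 2 and 5 immunohistochemistry would show whether high-capacity tumors have more positive cells or stronger staining per cell. Quantitative RT-PCR and competition with subtype-selective ligands would then establish which subtype accounts for the difference. Tumors with high, uniform subtype 2 expression would be the best candidates for receptor imaging and targeted treatment studies.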